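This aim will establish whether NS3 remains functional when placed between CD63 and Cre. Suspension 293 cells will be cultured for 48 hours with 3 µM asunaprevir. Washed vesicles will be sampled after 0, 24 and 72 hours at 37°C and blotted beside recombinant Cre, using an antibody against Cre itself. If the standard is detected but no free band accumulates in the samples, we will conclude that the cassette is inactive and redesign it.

Review: One might fear that the antibody misses released cargo, but the recombinant standard controls for that. My objection is that activity is suppressed in one setting and tested only in another. An enzyme can be competent in the first and idle in the second, so such a test can condemn something that works.

The two settings here are the producer culture and the isolated vesicle. A functional CD63–NS3–Cre construct gives exactly the proposed negative result: its cargo stays almost entirely tethered after inhibited production, with no appreciable release over 72 hours. The explanation remains open. Drug carryover may play a part, although untreated vesicles also stop cleaving. The applicants would be redesigning a cassette that had never had a fair test.

They should produce the vesicles without asunaprevir, as cleavage appears slow enough to be compatible with sorting. A small culture at 3 µM should remain as the uncleaved reference. Both should be harvested at 48 hours and isolated at 4°C, with cells and vesicles blotted immediately. Free Cre that appears in the untreated samples and is suppressed by the drug would establish that the cassette works.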